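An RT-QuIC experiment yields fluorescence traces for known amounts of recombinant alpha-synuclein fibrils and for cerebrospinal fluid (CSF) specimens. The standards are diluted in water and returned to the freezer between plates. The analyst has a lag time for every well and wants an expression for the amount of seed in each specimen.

Lag reflects seeding activity, which can change at constant fibril mass. If lag = a − b × log10(concentration), a specimen trailing an equally concentrated standard by Δt gives apparent/true concentration = 10^(−Δt/b).

Freezing and thawing water dilutions can accelerate them, increasingly with repetition, so specimens read low. Weak standards shift most, changing b, so no single offset works. Therefore, dilute standards fresh.

Fibrils in CSF appear unaffected by such cycling, although evidence is limited, but CSF itself can accelerate or inhibit seeding. Calibrate in seed-negative CSF, spike several donors' fluid equally to measure the spread, and consider quantities across donors approximate.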